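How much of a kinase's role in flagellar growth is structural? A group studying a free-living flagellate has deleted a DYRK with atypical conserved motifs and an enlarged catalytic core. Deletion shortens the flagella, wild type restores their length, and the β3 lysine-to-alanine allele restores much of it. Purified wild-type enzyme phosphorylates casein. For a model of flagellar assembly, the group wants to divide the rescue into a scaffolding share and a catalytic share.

Rescue measurements arise from everything the added protein does, including both binding and phosphorylation. As a simple model, let L₀ be length in the deletion, S the gain from scaffolding and C the gain from full catalysis. At matched expression, with scaffolding intact and a fraction f of activity remaining:

L(wild type) = L₀ + S + C

L(mutant) = L₀ + S + fC

The mutant's fractional rescue is q = (S + fC)/(S + C). Writing the true scaffolding share as s = S/(S + C) gives:

q = s + f(1 − s)

Reading q as the scaffolding share thus assumes f = 0. That is reasonable for most lysine mutants, but a divergent DYRK can remain about half active. A protein with no scaffolding role would then appear half structural. It is not known how widespread this tolerance is, so f must be measured.

In a linear kinase assay at equal enzyme amounts, wild type gives background plus A, and the mutant gives background plus fA. A mock purification estimates background, so:

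f = (mutant − mock)/(wild type − mock)

Although s = (q − f)/(1 − f) follows algebraically, cellular responses can saturate, making that correction unreliable. It is safer to find an allele with f near zero.

1. Prepare lysine, activation-loop tyrosine-to-phenylalanine and catalytic-aspartate mutants, plus substitutions at atypical residues, including changes back to consensus.
2. Compare generic substrates using wild type, and establish linear conditions by time course.
3. Assay everything together with mock, using unsaturated detection and enough replicates to resolve twofold differences.
4. Choose a well-behaved mutant near background, confirming on a native substrate if possible. Dominant negativity cannot guide this choice, since half-active alleles may show it and inactive ones may not.
5. Repeat the rescue, checking transcript, protein and viability, and use that allele's q to estimate s.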